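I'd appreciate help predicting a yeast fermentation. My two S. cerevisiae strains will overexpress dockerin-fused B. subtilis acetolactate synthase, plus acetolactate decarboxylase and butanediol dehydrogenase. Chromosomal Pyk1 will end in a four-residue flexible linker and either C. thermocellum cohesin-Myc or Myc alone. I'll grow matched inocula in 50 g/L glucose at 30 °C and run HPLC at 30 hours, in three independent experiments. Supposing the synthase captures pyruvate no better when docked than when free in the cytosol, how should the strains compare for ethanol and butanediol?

The strains should give about the same ethanol and 2,3-butanediol titres at 30 hours, within experimental scatter.

Both express the same butanediol pathway, competing with the same pyruvate decarboxylase. Docking would divert carbon from ethanol only if it gave the synthase better access to pyruvate, which you have supposed it doesn't.

Could the cohesin itself slow Pyk1 enough to matter? It would have to remove much of the activity, because Pyk1 is abundant and has spare capacity at high glucose. A compact, independently folding domain on a flexible C-terminal linker is unlikely to do that, and both strains carry the linker and Myc. Glucose consumption and product yields should therefore match closely too.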